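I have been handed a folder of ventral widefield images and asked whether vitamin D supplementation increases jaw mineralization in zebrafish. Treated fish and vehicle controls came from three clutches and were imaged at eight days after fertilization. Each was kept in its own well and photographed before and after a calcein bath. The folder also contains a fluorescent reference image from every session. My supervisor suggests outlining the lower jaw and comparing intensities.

Before I draw anything, I need to decide whether the green inside that outline can be read as mineral.

The case that would worry me is a fish of about four weeks or more. By then the jaw skin carries breeding tubercles, and their dead keratinized caps soak up calcein. Shedding can erase that fluorescence in a day, and it takes 7–14 days to come back. A treatment that altered tubercle development could also pass for one that altered bone. With such fish I would have to remove the skin from confocal stacks or leave out the tubercle areas.

These animals are eight days old, so they are weeks away from having tubercles. There are no caps to stain, and my supervisor's outline is appropriate. I will use the existing images as follows.

1. I will confirm that exposure, gain and staining conditions match between groups, and that the jaws are in focus and unsaturated.
2. I will have the filenames coded so that I cannot tell which fish were treated.
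3. I will outline the lower jaw using the same landmarks in every fish, and match that region between its two images.
4. I will place a background region nearby, away from other stained bones and any dye in the gut.
5. For each image, I will calculate F = (jaw mean − background mean) / reference mean. The value after the bath minus the value before it gives that larva's uptake.
6. I will decode the files, plot one point per larva, and estimate the treatment difference with a confidence interval, accounting for clutch.

I will also look at body length if it was recorded, since a more advanced larva tends to have more bone. If supplemented larvae are consistently brighter at a comparable stage, I will report greater calcein uptake as evidence of increased jaw mineralization.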